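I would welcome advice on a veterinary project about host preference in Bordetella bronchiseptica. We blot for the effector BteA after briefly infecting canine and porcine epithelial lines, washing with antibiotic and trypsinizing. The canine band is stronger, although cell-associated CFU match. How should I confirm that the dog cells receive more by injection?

Split that bacterial total by location. Even mainly extracellular bacteria can enter one line severalfold more often, bringing effector that trypsin cannot reach. In parallel infections with intact host membranes, label surface bacteria red, then fix, permeabilize and label all bacteria green. Tally green-only (internal) and double-labeled (external) bacteria per cell. Calculate canine/porcine ratios for both tallies and for BteA. A band ratio following the internal ratio supports only more cell-associated BteA alongside more entry. Greater injection stays a fair explanation if entry is rare or alike in both lines.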